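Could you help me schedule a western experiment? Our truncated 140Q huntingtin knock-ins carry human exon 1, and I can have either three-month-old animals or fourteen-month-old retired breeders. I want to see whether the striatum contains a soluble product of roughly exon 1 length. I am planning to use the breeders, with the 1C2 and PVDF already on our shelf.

Change the antibody first. In truncated 140Q mice, 1C2 overlooks this product despite all those glutamines, while mEM48 picks up both the soluble protein and its aggregates.

Take the three-month-old animals, too. The soluble striatal band declines as aggregates accumulate, and it could be gone in your breeders.

Sonicate the striata in RIPA buffer and load whole lysate on a 4-20% Tris-glycine gel. Leave the stacking region on and transfer to nitrocellulose. Your PVDF could lose the small product while still showing longer forms. Try mEM48 at 1:50, adjusting for the strength of your stock.

Experience varies from lab to lab, so make the first run a duplicate set of knock-in, wild-type and diluted, repeat-matched R6/2 lanes, with mEM48 on one half and 1C2 on the other. Look around 50 kDa, but trust the R6/2 position over the ladder, because apparent size changes with the gel. Once you have a matching mEM48 band that wild type lacks, run the remaining young animals the same way.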